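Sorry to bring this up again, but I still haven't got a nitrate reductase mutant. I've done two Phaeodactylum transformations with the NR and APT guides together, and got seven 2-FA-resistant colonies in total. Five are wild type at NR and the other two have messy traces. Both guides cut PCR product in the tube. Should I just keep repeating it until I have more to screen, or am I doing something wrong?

Check your nitrogen source before repeating it. If you're using ordinary f/2 or another nitrate-only medium, you are selecting against the mutants you want, because cells without nitrate reductase can't grow on nitrate. That would leave mostly colonies with a working NR allele.

Replace the nitrate with about 0.9 mM ammonium chloride, added from a sterile stock after autoclaving, and buffer at about pH 7.8 with 10 mM HEPES. Use this for preculture, recovery, selection and maintenance, and check that 2-FA still kills wild type on it. If your 2-FA plates lack adenine, add 5 mg/L, which improves recovery of APT knockouts and should give you more colonies to screen. Keep it out of the other media, as it inhibits wild type.

You may already have a mutant in the two messy colonies. Traces that become mixed near the cut site suggest different alleles or a mosaic colony, whereas traces that are poor throughout suggest a PCR problem. Compare them with the parent, since natural heterozygous indels look similar. Restreak both on ammonium, pick eight to twelve subclones each, and resolve the alleles with ICE, TIDE or amplicon sequencing. Test washed cells on nitrate and ammonium, allowing two passages to exhaust stored nitrogen. A knockout will keep growing only on ammonium.

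If you were already using ammonium, the likelier problem is a weak NR guide, since cutting in a tube doesn't guarantee editing in cells. Check that it matches both alleles, then try two NR guides together, with twice as much NR as APT RNP, and enough shots for about twenty colonies.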